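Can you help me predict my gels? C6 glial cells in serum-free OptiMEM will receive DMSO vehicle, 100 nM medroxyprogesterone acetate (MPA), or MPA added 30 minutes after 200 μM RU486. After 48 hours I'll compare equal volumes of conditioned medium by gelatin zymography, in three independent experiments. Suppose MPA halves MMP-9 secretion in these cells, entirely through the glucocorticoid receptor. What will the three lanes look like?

Each clear band reflects MMP-9 accumulated over 48 hours, so with equal volumes loaded, it depends on how many healthy cells remain as well as on what each secretes.

That matters because 200 μM RU486 is an enormous dose. It binds the glucocorticoid receptor at nanomolar concentrations, and about 1 μM should block 100 nM MPA. Tens of micromolar commonly inhibit growth or kill cultured cells, and 200 μM probably exceeds its aqueous solubility, with little protein in your medium to bind it. Losing half the secretory capacity would completely hide a rescue, and I would expect at least that. RU486 could also lower MMP-9 through partial agonism, but that is probably minor beside the toxicity. Even if the receptor played no part, this lane would look much the same.

I predict a clear vehicle band, an MPA band about half as strong, and a combination band fainter still or absent, probably with weakened MMP-2 and rounded, detached cells. That would falsely suggest receptor independence. Check whether 200 nM was intended, and use about 1 μM with matched DMSO, an RU486-only lane and a viability measurement. The combination should then return towards the vehicle level.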